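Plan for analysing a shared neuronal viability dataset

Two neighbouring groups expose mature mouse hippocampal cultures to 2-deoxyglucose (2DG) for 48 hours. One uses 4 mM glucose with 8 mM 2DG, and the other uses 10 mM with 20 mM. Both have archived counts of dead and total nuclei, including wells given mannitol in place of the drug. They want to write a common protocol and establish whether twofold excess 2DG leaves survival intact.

The two recipes will not be pooled, since equal proportions do not ensure equal toxicity. For each preparation, subtract the glucose-matched mannitol control's dead fraction from the treated fraction, then summarise by absolute concentration. Expect 4/8 mM to be riskier despite containing less drug, whereas 10/20 mM may show no excess. Healthy 4 mM controls cannot show that this supply suffices under inhibition. Support for the trend is modest, and laboratory is confounded with recipe, so run both on sister cultures before adopting one. State both concentrations in the protocol.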